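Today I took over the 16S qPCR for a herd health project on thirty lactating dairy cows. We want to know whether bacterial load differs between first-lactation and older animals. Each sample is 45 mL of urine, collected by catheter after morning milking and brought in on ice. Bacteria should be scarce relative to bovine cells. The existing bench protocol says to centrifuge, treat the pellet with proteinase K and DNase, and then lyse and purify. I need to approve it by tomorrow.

Scarce bacteria, abundant cow DNA and a depletion step make me ask whether anything needs adding before the first spin. With raw milk, I would mix in EDTA to 30 mM beforehand, because casein otherwise packs into a clot with the cells. Briefly treating that pellet later gives severalfold less 16S signal, probably because the remaining casein interferes with proteinase K.

These samples are urine, though. They contain no casein to form that clot, so that reason for early EDTA does not apply, and I will approve centrifuging them directly as written.

The ordinary precautions for samples with few bacteria still hold. I will carry blanks through collection and extraction, and dilute a few templates to check for inhibition. Young and old cows will be mixed within each extraction batch, and all tubes will be handled alike. Total DNA should drop when the bovine DNA is removed, so I will judge the extracts by how far their 16S signal stands above the blanks. We can start tomorrow.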